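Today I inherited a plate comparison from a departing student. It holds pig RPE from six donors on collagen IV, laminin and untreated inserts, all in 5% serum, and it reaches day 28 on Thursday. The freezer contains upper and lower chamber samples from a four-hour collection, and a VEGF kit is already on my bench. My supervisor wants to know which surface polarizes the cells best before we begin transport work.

What I need is a measure of polarity that I can compare fairly between surfaces. The frozen samples cannot give me that. After only four hours, coated inserts may show equal VEGF on both sides, or more on top, even when the cells are correctly oriented. I could end up recommending untreated inserts for the wrong reason. Trapping by the coating and slow apical clearance are both possible explanations, though untested.

I will look at the cells themselves and quantify BEST1, which belongs in the basolateral membrane.

On Wednesday I can start a 24-hour collection for volume-corrected VEGF. That will be supporting evidence only, since even a full day may leave coating effects.

On Thursday I will take those samples and log every resistance value. Pig cultures often average roughly 100–260 Ω·cm², so I will not impose a pass mark of 200. Then I will fix for 30 minutes in 4% paraformaldehyde and set aside part of each membrane for ZO-1 and actin. The remainder gets 30 minutes in 10% sucrose, 30 minutes in 20%, and a night in 30% at 4 °C.

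On Friday I will embed, cut 10 µm frozen cross-sections, and begin staining BEST1 and nuclei for imaging at about 63×. My score will be:

Polarity index = (summed basolateral fluorescence ÷ basolateral signal area) ÷ (summed apical fluorescence ÷ apical signal area).

Anything above one is the right way round. The mean across donors sets the ranking, provided the leader also has unbroken junctions, actin rings and few mesenchymal cells. Laminin is a sensible first guess, but I cannot assume it wins. If the surfaces differ no more than the donors do, I will report a tie and choose on resistance, morphology and how reliably the cultures grew.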